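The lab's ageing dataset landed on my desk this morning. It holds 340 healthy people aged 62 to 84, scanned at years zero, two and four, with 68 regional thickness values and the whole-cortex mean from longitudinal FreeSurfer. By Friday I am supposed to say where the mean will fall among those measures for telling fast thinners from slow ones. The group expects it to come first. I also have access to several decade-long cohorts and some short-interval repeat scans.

True thinning and measurement error are both partly shared across the cortex and partly local. Averaging strips away much of the local part of each, in roughly similar proportions. My forecast is therefore the middle of the table or somewhat higher. First place would need noise to fall much faster than signal, and I have no reason to expect that.

To check, I need two quantities per measure. For S, I will select similar adults with four or more scans in the decade-long cohorts, adjust for nonlinear age, sex and scanner, and compute the variance of their slopes in percent per year. Leftover noise will push that up a little, and selective dropout will pull it down. For E, I will halve the variance of percentage differences between repeats taken days to weeks apart. Same-session pairs would flatter us.

Our visits sit at minus two, zero and two years from their midpoint, so their squares sum to 8 and reliability is S/(S + E/8).

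I will swap the source cohorts for both quantities and report a range of ranks, since one dataset's ordering says little about another's. The reliabilities themselves will go alongside.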